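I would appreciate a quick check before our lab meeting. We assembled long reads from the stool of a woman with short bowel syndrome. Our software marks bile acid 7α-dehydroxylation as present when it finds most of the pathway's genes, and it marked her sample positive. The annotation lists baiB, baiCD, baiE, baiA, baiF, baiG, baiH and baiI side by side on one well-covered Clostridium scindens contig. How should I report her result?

Counting a majority of bai genes can overcall capacity when scattered matches to baiA, baiB, baiCD, baiF and baiH come from bacteria lacking the pathway. That is why short bowel calls normally need to rest on baiE. Your eight genes, including baiE, sit together in a known producer, so scattered homologs cannot explain them. Accept the software's call. Report that she carries the genetic capacity for 7α-dehydroxylation, and show the gene map with its coverage. Fecal bile acid measurements are needed only if you also want to describe actual production.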